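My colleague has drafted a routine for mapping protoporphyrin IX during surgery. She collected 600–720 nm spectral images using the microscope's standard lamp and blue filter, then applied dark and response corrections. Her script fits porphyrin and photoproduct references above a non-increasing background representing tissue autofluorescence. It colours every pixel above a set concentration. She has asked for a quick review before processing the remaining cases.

The background constraint needs to go. Lamp light leaking past the filter survives both corrections and can make the baseline rise, so her fit will inflate uncertainty and probably undercount weak fluorescence. She should use b₀ + b₁(λ − 660)/60 with both coefficients free, keeping the fluorophore amplitudes nonnegative. Residuals from normal tissue and glare will show whether a line suffices. Because sensitivity varies with blood, she should also replace the cutoff with opacity max(0, 1 − h/a), where a is the porphyrin amplitude and h its 99.99% confidence half-width. Zero amplitudes stay transparent.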